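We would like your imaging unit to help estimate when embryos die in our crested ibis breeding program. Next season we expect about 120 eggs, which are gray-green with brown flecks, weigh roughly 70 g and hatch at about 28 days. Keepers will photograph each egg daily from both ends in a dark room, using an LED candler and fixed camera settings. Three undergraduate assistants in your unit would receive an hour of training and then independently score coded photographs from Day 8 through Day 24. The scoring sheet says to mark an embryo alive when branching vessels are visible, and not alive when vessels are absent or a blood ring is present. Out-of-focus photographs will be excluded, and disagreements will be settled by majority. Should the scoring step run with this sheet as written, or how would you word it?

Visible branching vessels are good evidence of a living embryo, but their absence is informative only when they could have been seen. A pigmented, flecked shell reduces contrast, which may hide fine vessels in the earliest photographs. In crested ibis the difficulty goes further, as has been found experimentally and could not be read off the eggs' description. Vessels may not show until about two weeks, fade again around three, and seldom leave a distinct blood ring after death. All three assistants could therefore agree that a healthy embryo was dead. A better cue is the edge of the air cell, which tends to stay crisp in life and blur after death, although it is still sharpening until about Day 12.

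The sheet should read: “In the blunt-end photograph, find the bright air space. Mark alive if its border with the darker contents is sharp and smooth. Mark not alive if the border is blurred or there is only a vague cavity, but record this as inconclusive through Day 12. Mark unreadable if the photograph is poor. Missing vessels do not indicate death.”

This rule has had little validation on its own, so each assistant should first be tested blind on photographs of known living and dead eggs. Deaths should be reported as intervals, and no egg should be discarded until an experienced keeper has candled it again.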